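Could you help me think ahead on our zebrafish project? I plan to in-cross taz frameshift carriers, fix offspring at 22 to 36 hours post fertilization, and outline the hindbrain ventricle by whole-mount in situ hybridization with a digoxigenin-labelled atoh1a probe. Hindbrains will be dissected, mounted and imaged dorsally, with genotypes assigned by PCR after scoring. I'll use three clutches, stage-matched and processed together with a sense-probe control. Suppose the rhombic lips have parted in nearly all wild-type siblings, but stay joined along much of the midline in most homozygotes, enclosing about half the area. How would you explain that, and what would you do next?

Let's draw the hindbrain from above. The two atoh1a stripes mark the rhombic lips, which move apart as the ventricle opens. Openings first appear near rhombomere boundaries and then merge, so lips that stay joined suggest that this unzipping has stalled.

Could we have collapsed the cavity during fixation, dissection or mounting? The roof is thin, and handling can certainly change the area. But to produce this result, it would have to bring the lips back together along much of the midline in most homozygotes while sparing nearly all their siblings. We process them together before knowing their genotypes, and fixation stiffens the tissue before we dissect. Flattening also tends to splay the lips. Some distortion is likely, but a selective, twofold artefact is not.

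Could the mutants simply be delayed? The ventricle is normally opening before 24 hours, so joined lips towards 36 hours would require a lag of many hours, which our stage matching would reveal.

So we should read this as a real requirement for Taz (wwtr1) in ventricle opening. The likeliest explanation is that Taz-dependent transcription, plausibly in boundary cells, supports the apical organisation and shape changes that separate the midline. Next, we stain for F-actin, ZO-1 and aPKC at about 18 to 24 hours, and examine boundary markers such as rfng and wnt1. Live imaging with ventricular fluorescent dextran will distinguish persistent midline adhesion from poor inflation, and rescue with wild-type taz, compared with a TEAD-binding mutant, will test the transcriptional mechanism.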